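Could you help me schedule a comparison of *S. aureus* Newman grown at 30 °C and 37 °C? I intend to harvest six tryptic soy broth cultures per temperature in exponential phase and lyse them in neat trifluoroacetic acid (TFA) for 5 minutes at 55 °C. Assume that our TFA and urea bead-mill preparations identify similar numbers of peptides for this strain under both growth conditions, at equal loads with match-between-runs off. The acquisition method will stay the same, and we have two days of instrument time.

A lysis method's coverage shows in its peptide identifications, and these can be poor even when killing and protein yield look fine. That happens with TFA in plate-grown DSM 20231, which gives around a third of its bead-beating count, and it is why untested strains or culture conditions call for a comparison. Your premise already supplies the relevant evidence for your strain, growth conditions and acquisition. Go ahead with TFA.

1. Harvest all twelve cultures at the same growth stage, taking the equivalent of 2 mL at OD600 = 1 from each, and wash in PBS.
2. Give each pellet 50 µL of TFA for your planned 5 minutes at 55 °C, with both temperature groups represented in every batch.
3. Neutralise with 450 µL of 2 M Tris base and do your routine inactivation plating.
4. Digest and desalt as you normally would, then inject equal peptide amounts in random order.

Treat each culture as one replicate, and test for temperature effects on normalised log intensities with correction for multiple testing.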